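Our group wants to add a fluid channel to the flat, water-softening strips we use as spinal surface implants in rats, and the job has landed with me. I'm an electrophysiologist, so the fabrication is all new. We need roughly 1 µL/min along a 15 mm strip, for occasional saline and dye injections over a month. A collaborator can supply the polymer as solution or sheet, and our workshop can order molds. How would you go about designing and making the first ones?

I'd cast the polymer solution around a fine wire and pull it out afterward. This avoids bonding two layers, which often flattens channels in softening polymers. A 100 µm bore needs only about 0.1 kPa at your flow and holds about 0.12 µL.

1. Order a PTFE mold matching your strip, with end notches to center the wire. Aim for about 250 µm total thickness, locally if necessary, and check that this fits over the cord.
2. Tension a 100 µm PTFE-coated wire across it. Thread on a short polyimide tube as the inlet, overlapping the strip by 3 mm.
3. Cast in thin layers and dry thoroughly, following your collaborator's schedule, since residual solvent is toxic.
4. Withdraw the wire, secure the inlet with medical adhesive and connect flexible tubing to a capped, anchored port. Tugging makes this joint the likeliest failure.
5. Make ten, sterilize them as for surgery, and keep several bent in saline at 37 °C for a month, checking flow and dye leakage weekly.

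If the bore creeps shut, embed thin tubing along the whole length, accepting some stiffness. Laminating is worthwhile mainly if you need branches. If you do laminate and the polymer is poly(vinyl acetate) with cellulose nanocrystals, heat-press each cast, dried layer on its mold at 90 °C for one hour before peeling, so the grooves better survive soaking and bonding. Keep those channels about 50 µm wide, since wider flat roofs can collapse once implanted, and check sections after bonding.

In the animal, flush with saline after each dye injection, and measure the tubing's dead volume first, as it may be several microliters.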